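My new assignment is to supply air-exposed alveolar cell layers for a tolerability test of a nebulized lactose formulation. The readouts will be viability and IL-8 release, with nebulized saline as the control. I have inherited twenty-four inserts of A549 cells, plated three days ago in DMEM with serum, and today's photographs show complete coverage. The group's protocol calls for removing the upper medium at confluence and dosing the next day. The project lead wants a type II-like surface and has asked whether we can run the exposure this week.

The request for a type II-like surface makes me pause over the day 3 lift. With primary fetal alveolar cells in small-molecule medium, that would be too soon. Those cultures first make a type I-like sheet and then gain HTII-280+ cells, more readily under medium than in air. I would give them one to two weeks submerged before a similar period of air exposure.

My inserts, however, hold A549 cells. This is an established carcinoma line, and the limited type II-like character it has was there at plating. The assay does not depend on a second population emerging on top of the sheet. Full coverage is the right signal here, so I can say yes to this week.

I will draw off the upper medium today, refresh the lower chamber, and check tomorrow that the layers are intact. Then I will nebulize lactose or saline, leaving a few inserts undosed to reveal any handling damage. I will measure viability and IL-8 as usual and report the results as A549 responses.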